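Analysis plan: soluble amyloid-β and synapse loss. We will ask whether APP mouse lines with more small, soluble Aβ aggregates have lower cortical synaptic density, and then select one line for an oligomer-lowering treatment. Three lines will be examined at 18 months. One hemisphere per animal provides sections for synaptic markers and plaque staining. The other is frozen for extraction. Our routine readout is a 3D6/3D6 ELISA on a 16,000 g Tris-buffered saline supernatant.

We will use aggregates remaining after 100,000 g as the primary predictor, and interpret the routine readout alongside plaque compactness. At 16,000 g, the supernatant probably includes diffuse plaque fragments released by homogenisation, whereas dense cores mostly pellet. A line that rapidly forms loose deposits can therefore rank highest despite having less total Aβ and fewer small oligomers. Using that ranking could reverse the apparent association with synapse loss and send the wrong line forward for treatment.

1. We will fix the preparation as bead homogenisation at 1:5 in Tris-buffered saline, followed by one hour at 16,000 g and 4 °C. Published rankings will count only where buffer, spin and antibodies are comparable.
2. We will classify deposits as diffuse or dense using 3D6 and an amyloid dye. We will not rely on mAb158 staining, which can miss diffuse deposits.
3. We will split each supernatant, spin one part at 100,000 g, and assay both in dilution series to obtain the concentrations C16 and C100.
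4. We will report each animal's sedimentable share, 1 − C100/C16. Where it is high, we will avoid further clarification, mix while dispensing, compare first and last aliquots, and confirm that signal survives freezing.
5. We will relate synaptic density to C100, accounting for line, and analyse C16 separately. C100 measures solubility at that force and does not establish an exact particle size.
6. We will select the treatment line on C100, expecting dense-plaque lines to lead. We will rank sources of assay control material separately, multiplying supernatant volume by the dilution factor that reaches the target signal.

Evidence for the reversal is limited, and release from diffuse plaques is an inference. Our paired measurements will show whether the ranking changes in these animals. We will repeat them if age, homogenisation or antibodies change, and test long-term storage separately.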